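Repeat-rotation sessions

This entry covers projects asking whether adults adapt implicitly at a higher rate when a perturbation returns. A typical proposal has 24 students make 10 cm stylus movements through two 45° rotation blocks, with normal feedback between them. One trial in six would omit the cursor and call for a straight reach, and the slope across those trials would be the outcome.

1. Drop the interleaved probes. They can steeen early in relearning while the aftereffect falls. The evidence is slim, drawn from marginal effects on later inspection, but a steeper slope is unsafe grounds for claiming implicit savings.
2. Record 10 no-cursor and 10 true-cursor cycles of four targets each, to establish directional biases.
3. Run 100 cycles with the cursor clamped 15° off target and instructions to ignore it, which removes the reason to aim.
4. Add 10 no-cursor cycles, because aftereffects expose decreases that probes can miss.
5. Spend 60 cycles on washout to limit carryover. Reverse the clamp until median heading stays within 5° of target for six cycles, then supply at least 30 true-cursor cycles.
6. Repeat steps 3 and 4 with identical breaks, so that forgetting is comparable. Analyse cycles 3–7, the last ten, and aftereffect cycle one.
7. Control for washout feedback, which itself weakens later adaptation. Schedule a separate group for matched true-cursor practice followed by one exposure, and test relearning against it.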